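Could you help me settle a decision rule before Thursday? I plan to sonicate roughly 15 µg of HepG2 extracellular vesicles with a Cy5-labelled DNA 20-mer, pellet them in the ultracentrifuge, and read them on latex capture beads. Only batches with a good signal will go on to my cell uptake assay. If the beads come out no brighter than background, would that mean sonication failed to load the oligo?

Calling that failed loading could make you discard a usable batch. With so little HepG2 material, a single ultracentrifugation wipes out almost all the oligo signal on beads, even when oligo was associated beforehand. Vesicles may be lost, or loosely attached oligo may come off.

On Thursday, read an unspun portion on beads beside the spun one and an oligo-only control. For uptake, unless you have shown that the signal survives cleanup, give cells the entire sonicated mixture. Give control wells free oligo at the same final concentration, and judge delivery by the difference.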